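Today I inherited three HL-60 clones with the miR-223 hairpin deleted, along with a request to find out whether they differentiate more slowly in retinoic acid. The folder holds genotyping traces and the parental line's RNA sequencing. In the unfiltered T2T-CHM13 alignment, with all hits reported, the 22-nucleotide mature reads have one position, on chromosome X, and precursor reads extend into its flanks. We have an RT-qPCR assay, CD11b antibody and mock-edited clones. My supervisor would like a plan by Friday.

Is deleting this hairpin a sound way to remove the microRNA? That becomes doubtful when a short mature sequence also matches somewhere else, particularly the ribosomal repeats that older assemblies mostly left out. Both miR-1275 and mir-4466 have such matches, although laboratories disagree about whether the repeats yield mature RNA, and anyone studying those two should test it in their own cells.

My folder already answers the question for miR-223. The full-length sequence has one position in an assembly that includes the repeats, with nothing filtered away, and the precursor reads tie transcription to that position. I have no reason to hunt for another source. This is an ordinary knockout, and I will handle it in the ordinary way.

1. I will read the genotyping traces and confirm that each clone has lost the hairpin and retains no intact allele.
2. I will run routine RT-qPCR for mature miR-223 in the deletion clones, mock-edited clones and parental cells, with a stable small RNA for normalisation and an assay blank. I expect the deletions to read at background. If one does not, I will look first for a mixed clone or contamination.
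3. I will seed all lines at equal density and similar passage, then treat them with retinoic acid or vehicle.
4. I will measure CD11b and viability by flow cytometry daily for five days, using the same gates throughout, and examine nuclear morphology at the end.
5. I will repeat the induction on three separate occasions and compare time courses between genotypes, treating clones as the biological replicates.
6. If all three deletion clones lag, I will restore miR-223 expression and see whether normal timing returns, which guards against clonal quirks and off-target edits.

A consistent delay that is rescued can be attributed to loss of miR-223. I can thaw the cells tomorrow.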